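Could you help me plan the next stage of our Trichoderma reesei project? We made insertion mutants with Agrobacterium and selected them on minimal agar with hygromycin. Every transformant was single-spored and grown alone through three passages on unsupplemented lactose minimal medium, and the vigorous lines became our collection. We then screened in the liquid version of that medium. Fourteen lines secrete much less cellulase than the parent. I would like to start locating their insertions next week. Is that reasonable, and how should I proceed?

Yes, go ahead. A hit list like yours can be swollen by nutritional mutants when colonies move straight from crowded selection plates to rich medium. They may have been fed by surrounding hyphae or bacteria, and they then starve in the screen. Your lines were purified and repeatedly grew well alone on the same unsupplemented medium used for screening. They have already shown that they can feed themselves, so you do not need a round of nutrient rescue tests.

1. Repeat the cellulase assay in at least three independent cultures per line, using equal spore inocula and including the parent in every run. Record activity and biomass as you would for any secretion phenotype, and keep the reproducible lines.

2. Determine the number of T-DNA insertions by Southern blot or quantitative PCR. Start with lines carrying a single copy, because they are easiest to interpret.

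3. Recover the flanking DNA by TAIL-PCR or inverse PCR, or sequence the genomes if that is cheaper for you. Place each insertion on the reference assembly.

4. Verify both junctions by PCR. Integration can delete or rearrange nearby DNA, so the affected region may extend beyond the gene at one border.

5. Rank the candidates. Give priority to strong phenotypes and to genes hit in independent lines. Check for known cellulase regulators and secretion genes, but keep uncharacterized genes on the list.

6. Return an intact copy of each leading candidate, with its own promoter, to the corresponding mutant using a second marker. Assay several independent transformants alongside an empty-vector control. Alternatively, delete the gene in the parent and see whether cellulase falls again.

Put most of your effort into the last step. Transformation can cause changes away from the mapped insertion, so you can assign the phenotype to a gene only after complementation or independent deletion supports it.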